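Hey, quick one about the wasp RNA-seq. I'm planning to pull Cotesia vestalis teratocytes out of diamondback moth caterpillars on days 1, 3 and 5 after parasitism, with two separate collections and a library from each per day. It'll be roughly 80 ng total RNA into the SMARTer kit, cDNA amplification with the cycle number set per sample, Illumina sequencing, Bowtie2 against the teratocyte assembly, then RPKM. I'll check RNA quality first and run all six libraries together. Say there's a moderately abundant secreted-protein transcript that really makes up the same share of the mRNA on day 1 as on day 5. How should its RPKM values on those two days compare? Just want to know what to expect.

RPKM measures a transcript's share of mapped reads, corrected for length, so I need to ask what could make the same share of mRNA give a different share of reads. Length and sequence are the same on both days, and their biases should largely cancel if RNA quality is similar. Teratocytes grow a great deal and may make far more of this transcript per cell by day 5, but that doesn't matter if its fraction is unchanged.

The cycle number does differ between samples, so I can't assume amplification bias cancels exactly. If this transcript amplifies 5% less efficiently per cycle than average and the libraries differ by three cycles, I get a shift of roughly 15%. A twofold shift would need a much larger mismatch in efficiency or cycle number. With about 80 ng going into every reaction, I'd expect similar cycle numbers, and a moderately abundant transcript starts with plenty of molecules, so random dropout isn't a concern.

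I also wonder about the denominator, because the small day 1 cells may bring proportionally more caterpillar material with them. Most host reads won't map to a wasp assembly, so they cost depth without changing RPKM calculated from mapped reads. They would matter if the assembly contained host contigs, and even then about half the mapped reads would have to be host on one day alone to halve the value. That seems unlikely with washed cells, and screening the assembly against the moth genome removes the issue. Large changes in other teratocyte transcripts don't add a separate dilution effect, since you've specified that this one's share stays constant.

So I'd expect about the same RPKM on day 1 and day 5, with a ratio near one. A difference of a few tens of percent, comparable to the scatter between your two collections, would be unremarkable.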